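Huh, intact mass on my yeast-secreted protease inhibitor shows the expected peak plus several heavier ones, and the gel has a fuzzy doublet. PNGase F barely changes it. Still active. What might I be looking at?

Most likely O-mannosylation, which yeast adds to serines and threonines and PNGase F leaves behind. Check the mass spacing: steps of 162 Da mean hexoses. Confirm with jack bean alpha-mannosidase, which should shrink the ladder, though the innermost mannoses may remain.

If the spacing differs, suspect incomplete leader processing. With the alpha-factor leader, leftover Glu-Ala repeats add 200 Da each, and deleting the spacer usually helps. Larger offsets may be retained propeptide, which N-terminal peptide mapping will identify. Fusing directly to the Ost1 signal peptide avoids both, but results vary by protein, so recheck yield and mass.

Since it's active, you can probably use it as is for routine inhibition assays. If you need one species, pass it over concanavalin A and keep the flow-through, then polish by ion exchange or reversed phase. Failing that, map and mutate the modified residues, or express it in E. coli.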